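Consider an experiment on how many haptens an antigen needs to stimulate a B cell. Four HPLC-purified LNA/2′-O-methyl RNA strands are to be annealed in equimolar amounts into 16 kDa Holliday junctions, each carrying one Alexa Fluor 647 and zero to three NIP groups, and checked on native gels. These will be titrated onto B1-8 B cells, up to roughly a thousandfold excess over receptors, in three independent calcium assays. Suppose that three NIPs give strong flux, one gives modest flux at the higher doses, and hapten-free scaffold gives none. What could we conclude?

The silent hapten-free scaffold tells me that neither the nucleic acid nor the dye is sufficient to trigger flux. The harder question is whether the single-NIP preparation really acts as single molecules.

Could it contain multivalent aggregates? These junctions are small, strongly charged and very soluble, and the sulfonated dye adds further charge. One NIP offers little to drive association. Misannealed assemblies containing two NIP strands are conceivable, but purified, equimolar strands favour the intended junction, and stable larger species should migrate separately on native gels.

I still need to size what a gel could miss. At a thousandfold excess, a 1% contaminant would outnumber receptors tenfold. However, it would compete with a hundredfold excess of monomer, partly offsetting its avidity advantage. The titration provides a useful yardstick: if matching the single-NIP response takes a tenth as much three-NIP junction, I would need roughly 10% similarly potent contamination, which should be obvious. Only a potency gap approaching a hundredfold or more would make invisible traces a serious explanation. Needing higher doses is itself expected, because a monovalent ligand lacks avidity.

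Given clean gels, I would conclude that one hapten on this scaffold is most likely sufficient for modest calcium signalling, while three stimulate much more effectively. If the potency gap is very large, I would confirm this with a freshly size-purified monomer fraction. The result would argue against an absolute requirement for antigen-mediated cross-linking, without showing that free hapten works, that receptors never cluster afterwards, or that the cells become fully activated.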